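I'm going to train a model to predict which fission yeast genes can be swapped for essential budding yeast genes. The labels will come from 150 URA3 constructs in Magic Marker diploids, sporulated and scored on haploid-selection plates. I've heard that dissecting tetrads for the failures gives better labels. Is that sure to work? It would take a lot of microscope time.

Yes, tetrads from ordinary heterozygous deletion strains recover rescues that this plating misses. How many you stand to gain is less certain, since laboratories get different results and the problem isn't established for fission yeast genes. Where it occurs, around a third of true rescues can vanish, even native-gene ones, which would badly mislabel your training set.

Start with a handful of failures. Put each construct, empty vector and the native gene separately into the ordinary heterozygote, sporulate, and dissect on YPD. After a week, score G418-resistant spores that die on 5-FOA as rescued, including third survivors. Label rescue partial if the colonies are consistently smaller than with the native gene. Label failure only when the controls work and the plasmid reaches many wild-type spores but saves no deletion spores.

Meanwhile, plate the Magic Marker versions normally, more densely and for longer. If one condition reproduces the tetrad calls and passes the native controls, adopt it and dissect the negatives that matter most. If none does, dissect every negative before training.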